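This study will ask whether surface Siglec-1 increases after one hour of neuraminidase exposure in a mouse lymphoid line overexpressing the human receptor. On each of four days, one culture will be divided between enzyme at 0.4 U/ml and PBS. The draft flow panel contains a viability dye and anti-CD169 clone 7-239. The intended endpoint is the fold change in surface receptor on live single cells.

The primary stain will be clone 7D2, which shifts only slightly on desialylation. Sialic acids suppress 7-239 binding on this line, so the draft panel could show an apparent increase with receptor numbers unchanged. Clone 7-239 will be retained in separate tubes for comparison.

A pair of samples will qualify for analysis only if enzyme treatment lowers MAL-II lectin binding. For each clone and day, fold change will be the background-subtracted median of treated cells divided by that of PBS cells. Interpretation will follow these rules.

- If 7-239 rises much more than 7D2, the excess will be attributed to improved antibody binding. Any slight 7D2 gain will be described as compatible with either better access or a little more protein.
- If both rise substantially, surface biotinylation and immunoblotting will decide whether receptor has increased.
- If neither rises, we will report no detectable increase.

We will present the 7D2 fold change as the approximate abundance endpoint and make no claim of upregulation resting solely on 7-239.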